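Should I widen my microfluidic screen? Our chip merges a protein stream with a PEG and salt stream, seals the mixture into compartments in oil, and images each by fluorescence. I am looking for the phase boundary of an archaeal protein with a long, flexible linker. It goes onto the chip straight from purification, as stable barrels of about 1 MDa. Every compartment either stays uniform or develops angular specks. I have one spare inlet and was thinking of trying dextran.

Change what is in the protein syringe first. Every compartment has received intact barrels, whose linkers may be tied up by assembly. Crowding can aggregate those barrels even if free subunits would condense, so a wider screen could repeat the same false negative.

1. Off the chip, titrate urea with light scattering and circular dichroism. Pick the smallest amount that breaks up the barrels and spares the core, allowing for some lost helicity. Do not proceed if the core unfolds first or condensation depends on oligomerization.

2. Load protein already mixed with urea, so that it is dissociated before the junction.

3. Hold urea at your chosen level in every compartment. If f is the protein stream's share of the aqueous flow, the remaining flow needs (target urea − f × protein stream urea)/(1 − f). For a 3 M target, a 4 M protein stream and f = 0.25, that is 2.67 M. Recalculate whenever the flows change, or put 3 M in every aqueous stream. Start near 30 µM protein, 100 mM NaCl and 10% PEG 8000 at pH 7.6, and expect to adjust these.

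4. Image after fifteen minutes at room temperature, scoring spheres inside the compartments separately from specks. A bulk turbidity reading at 350 nm after five minutes is useful, but cannot distinguish them.

5. Compare the complete mixture with protein in buffer only, urea only, and PEG plus salt. If you can, run a variant unable to build barrels, with no urea. Its condensation would indicate that freeing the subunits is what counts.

6. Scan protein and salt with that variant, because a boundary measured in urea probably understates condensation.

7. Check fusion or bleaching recovery, as round bodies can be partly gelled.

The resulting map describes what the protein can do under crowding. Its behavior in cells needs separate evidence.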